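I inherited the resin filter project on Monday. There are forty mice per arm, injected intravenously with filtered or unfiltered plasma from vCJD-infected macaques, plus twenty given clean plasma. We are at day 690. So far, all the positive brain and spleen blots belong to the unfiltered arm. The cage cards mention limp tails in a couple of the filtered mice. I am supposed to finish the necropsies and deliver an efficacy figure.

I'm tempted to write "complete protection", but plasma is just the material that favours disease those blots miss. Abnormal prion protein (PrP) may sit only in the cord, and a sick mouse may be infectious with none detectable. The filter could simply be changing the presentation.

So my priority is fixed cord, at cervical, thoracic and lumbar levels with roots, from everyone. Blotting it won't substitute for immunohistochemistry. I'll try SAF-32, validate pretreatment on positive and aged negative cord, and stain brain and spleen too.

I shouldn't rush the cull or skip healthy survivors, since silent deposits tend to turn up after roughly two years. I'll record weakness beforehand and have vacuolation scored blind against the clean-plasma group.

Any specific deposit or positive blot means infected. Unexplained limp tails or excess lesions without PrP mean suspected, and may need bioassay, since negative RT-QuIC won't clear them. Earlier negatives with no cord saved are indeterminate.

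I'll report 1 − (filtered attack rate ÷ unfiltered attack rate), with intervals, for blot-positive, all infected, and infected plus suspected mice. If the figure slides, I'll suspect atypical breakthrough.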